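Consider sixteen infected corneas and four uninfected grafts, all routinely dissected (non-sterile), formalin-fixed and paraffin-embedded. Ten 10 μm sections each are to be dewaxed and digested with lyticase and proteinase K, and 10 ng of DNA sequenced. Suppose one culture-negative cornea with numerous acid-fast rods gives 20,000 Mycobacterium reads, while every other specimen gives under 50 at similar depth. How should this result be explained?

Picture a mycobacterium in that cornea. It sits among many others in the stroma until excision, and a short wait on the bench does little to its waxy envelope or DNA. Formalin then kills it in place, crosslinking and damaging its DNA but leaving short stretches readable. Dewaxing strips some of its lipid. Lyticase ignores it, having no fungal glucan to attack, and proteinase K opens it imperfectly. Some rods therefore keep their DNA, but that loses reads and cannot create 20,000.

Now picture an environmental mycobacterium arriving from tap water, a blade or the wax. It is a plausible visitor, but it has no real chance to multiply, and the shared processing should deposit similar visitors on the other nineteen specimens. Their counts put that background below 50 reads, so contamination would have to be over 400 times heavier in precisely the cornea that independently shows numerous acid-fast rods. That is very unlikely.

I would read this as true mycobacterial keratitis, most probably nontuberculous. The negative culture fits prior antibiotics, a superficial sample, or unsuitable media and incubation time. Check that the reads spread across one species' genome, and use rpoB or hsp65 sequence to confirm its identity where possible.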